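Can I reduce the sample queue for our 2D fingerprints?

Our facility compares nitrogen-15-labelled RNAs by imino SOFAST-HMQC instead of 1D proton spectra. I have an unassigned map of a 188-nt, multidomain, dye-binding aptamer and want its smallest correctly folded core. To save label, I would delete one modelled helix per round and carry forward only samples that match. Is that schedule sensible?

That schedule could discard the route to your best construct. A second dimension improves resolution, but folding can still vanish and reappear as an RNA gets shorter, sometimes depending on one end residue that modelling misses.

Build a ladder by removing 10 nt per end per rung. Under identical conditions, inspect each map for new imino cross-peaks and absent core ones. Follow with unequal truncations, including some smaller than the rejected samples. Finally, walk one boundary nucleotide by nucleotide across intervals where the pattern changes. To conserve label, screen unlabelled samples by 1D first.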